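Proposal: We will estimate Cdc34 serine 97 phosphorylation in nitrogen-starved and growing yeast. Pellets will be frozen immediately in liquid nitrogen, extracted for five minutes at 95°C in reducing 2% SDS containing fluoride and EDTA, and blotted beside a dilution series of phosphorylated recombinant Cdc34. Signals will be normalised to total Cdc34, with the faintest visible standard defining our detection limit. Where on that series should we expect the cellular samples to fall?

Review: Starvation might change the abundance of Cdc34, but normalising to the total protein deals with that.

The calibration is less secure, because the standards are spared a treatment that the samples undergo. Any signal lost in that treatment gets counted as signal that the cells never had.

With this extraction I would expect both samples to fall below the faintest standard, whatever their true phosphorylation. Heating cells in SDS can eliminate detection of this site, inhibitors notwithstanding, while total Cdc34 remains clear. The mechanism has not been identified. The authors would then report an upper limit that could be far too low, and miss any response to starvation.

Before interpreting a blank or enriching from these extracts, they should split one growing culture between their method and unheated glass-bead lysis. Three one-minute rounds, with cooling, in cold 1% Triton buffer containing 50 mM NaF, 5 mM EDTA and protease inhibitors would serve, as would bead lysis in 8 M urea if they need denaturing conditions. They should run 50 µg of each preparation on one gel, compare phospho-to-total ratios as relative measures, and retain hot SDS only if it does at least as well.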